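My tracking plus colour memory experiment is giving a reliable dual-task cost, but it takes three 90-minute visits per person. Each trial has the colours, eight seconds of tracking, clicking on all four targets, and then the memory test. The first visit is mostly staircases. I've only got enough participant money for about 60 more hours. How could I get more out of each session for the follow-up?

I'd aim for one 90-minute visit per person, mainly by cutting the staircases and shortening the tracking. Your 60 hours buys only 13 people at present, but would cover four pilots and 36 participants that way.

Start by reanalysing your existing data using only the first quarter, third and half of each person's experimental trials. Resample participants to estimate power for each length, and check whether the cost changes with practice. Plan for a smaller effect if the follow-up asks whether something changes the cost, since that interaction will need more data.

Replace the staircase visit with about 15 minutes of practice and calibration. Fix the colour load, and run 30 to 40 QUEST trials on tracking speed alone, starting from your previous median threshold and aiming for about 75% correct. If the old thresholds were similar, use one speed for everyone. Short calibration is less dependable, so check that both baselines stay below ceiling. Inviting previous participants back also saves training, provided they needn't be naive.

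Next, cut tracking to five seconds, calibrating at that duration and matching the delay in memory-only trials. Shorter tracking may shrink the cost, so look at that in the pilots. If memory is the main outcome, keep your sequence but probe one object as target or distractor instead of collecting four clicks, which saves a few seconds and reduces forgetting during the response. Match the response stage in the memory-only condition.

If you need the tracking cost too, nesting tracking inside the memory delay can hide it by pushing the cost onto memory. Show the colours and target cues together, end with both probes together, and only then ask one randomly chosen question. You'll need twice as many dual trials, and the cost may include competition during encoding.

Keep only the conditions your question needs. At roughly 12 seconds per trial, an hour of testing gives 300 trials, or 100 each for tracking, memory and both, leaving 15 minutes for consent and breaks. Use short, counterbalanced blocks so that fatigue affects the conditions equally.

If the reanalysis says that's too few trials, run about 20 people for two visits. That is also the better choice if you need several load levels, or both costs, in which case allow about 100 calibration trials per task.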